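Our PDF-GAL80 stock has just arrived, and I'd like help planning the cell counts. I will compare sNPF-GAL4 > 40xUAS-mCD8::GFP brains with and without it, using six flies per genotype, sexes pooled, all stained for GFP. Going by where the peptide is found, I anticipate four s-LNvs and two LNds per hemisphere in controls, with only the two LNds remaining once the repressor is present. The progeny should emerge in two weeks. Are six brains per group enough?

Six are unlikely to settle it, because your controls will probably be nearly blank in those cells too. sNPF-GAL4 reproduces only part of the peptide's distribution. Even with your reporter and antibody, a realistic forecast is no s-LNvs or LNds in most females, and less than one of each per whole male brain, or under 0.5 per hemisphere. I would proceed in this order.

First, pilot the genotype without GAL80, with the sexes separated. My forecast rests on scant evidence for one line. Your insertion could differ, and the apparent sex difference is uncertain.

Second, entrain the flies, collect them around ZT20 and stain for Timeless and PDF alongside GFP. Outline the clock neurons from those two markers, then ask which contain GFP. If the mushroom bodies are bright, the cross and staining worked, however dark the clock cells look.

Third, work out the cost. To find k positive cells, allow k/(2rf) brains, taking r as positives per hemisphere and f as the share of hemispheres you can score. Should males give r = 0.3 and f = 0.8, then 24 control s-LNvs would require 50 brains. The peptide map would have suggested about four.

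Fourth, if r is close to zero, choose between a different driver, which needs fresh counts, and simply bounding the frequency. When n brains are all negative, the 95% upper limit on the proportion with labeling is 1 − 0.05^(1/n). For six, that is still 39%. Either way, report your numbers of animals, hemispheres, identified cells and positives.

Fifth, test the new stock against PDF-GAL4, with and without PDF-GAL80. That driver labels the PDF-positive s-LNvs dependably, so disappearance of GFP is informative. Set up this cross now.

Finally, if behavior comes next, remember that an invisible amount of effector can still act. Even so, look for other neurons shared by driver and repressor before assigning a phenotype to the s-LNvs.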